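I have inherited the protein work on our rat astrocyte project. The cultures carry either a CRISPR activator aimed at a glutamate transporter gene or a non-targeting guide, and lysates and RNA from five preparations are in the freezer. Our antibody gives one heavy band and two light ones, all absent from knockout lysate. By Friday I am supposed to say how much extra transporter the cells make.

My first instinct is to measure the heavy band. But the knockout only tells me that all three bands need the gene, which leaves open which ones grow with extra transcription.

CB1 is the warning here. After CRISPR activation of Cnr1 in mouse neurons, the Immunogenes antibody's faint ~45 kDa band rises roughly two- to fivefold while its dominant ~33 kDa band barely moves. Measuring the strongest band, or the total, can bury a real increase. Results from other labs are mixed, and my transporter could behave differently, so I need to check it directly.

I will start with a dilution series to find each band's linear range, since saturation could also make a band look flat. Then I will divide each band's loading-normalized signal by its own control mean. Two preparations will serve as a pilot for choosing the readout, and the other three will test that choice.

Friday's report will list all three bands by apparent mass, including any that stay put. I also want mRNA to agree in direction, though not necessarily in size, and a second antibody to support the increase.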